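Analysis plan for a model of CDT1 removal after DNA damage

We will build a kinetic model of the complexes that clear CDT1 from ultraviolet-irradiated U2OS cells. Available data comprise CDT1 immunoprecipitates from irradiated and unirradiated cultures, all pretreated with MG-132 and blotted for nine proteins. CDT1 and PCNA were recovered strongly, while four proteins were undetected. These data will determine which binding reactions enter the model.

A proteasome inhibitor can improve bait and control recovery while weakening another real interaction. Strong PCNA bands therefore cannot justify excluding any reaction. We will code the four negatives as "undetected under inhibition" and retest them before fixing the model. An inhibitor-free time course will identify an early harvest that retains measurable CDT1. We will then cross irradiation with MG-132 in four arms and compare background-subtracted partner signal divided by precipitated CDT1. Specific binding without inhibitor will qualify a reaction for inclusion. This effect is sparsely documented, so the comparison will test its relevance here.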